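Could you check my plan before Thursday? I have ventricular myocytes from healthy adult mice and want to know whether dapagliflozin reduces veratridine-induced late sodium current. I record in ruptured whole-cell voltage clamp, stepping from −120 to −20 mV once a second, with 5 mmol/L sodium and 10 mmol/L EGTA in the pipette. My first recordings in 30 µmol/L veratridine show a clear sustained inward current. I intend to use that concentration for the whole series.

A hasty cut to nanomolar veratridine would leave you with too little induced current to measure, and you could miss real inhibition. Such low doses belong to intact, paced myocytes. There, a few modified channels can prolong depolarization and add sodium on each beat, which probably explains why about 20 nmol/L can provoke extra calcium transients and higher doses cause overload.

Your amplifier sets the voltage, while your pipette dialyzes sodium and buffers calcium. Stepping once a second therefore does not produce that buildup. Your signal depends directly on how many channels are modified, so keep 30 µmol/L.

Record baseline, veratridine, veratridine plus dapagliflozin, and veratridine alone again, letting the current settle each time. Keep the pulse rate and solvent constant. Finish with enough tetrodotoxin to block cardiac channels, about 30 µmol/L, and subtract that trace. Integrate the late current over a fixed window and calculate inhibition as 1 − (charge with both compounds)/(charge with veratridine alone). Check recovery on washout, and measure peak current separately before calling the effect selective.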